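A microbiologist would naturally assume that cutting off a surface sugar's supply protects bacteria from colicin N, a protein that needs the sugar to puncture them. Yet such mutants leak potassium almost normally, possibly because a remnant of receptor suffices.

Movement researchers likewise ask volunteers to stop aiming so that unconscious learning can be measured alone. Some aiming probably persists and inflates the estimate. In each field, something large has been turned down and counted as absent.

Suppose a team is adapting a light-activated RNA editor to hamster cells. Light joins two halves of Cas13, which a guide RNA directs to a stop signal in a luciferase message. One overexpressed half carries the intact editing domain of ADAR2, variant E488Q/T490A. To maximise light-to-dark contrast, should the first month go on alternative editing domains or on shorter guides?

Darkness is this team's severed supply line. It interrupts delivery, but leaves plenty of working enzyme to meet RNA by chance. Dark cells may glow, and a month of guide design could be wasted.

In the original system, overexpressed hyperactive ADAR2 repairs the reporter without a guide, which itself adds little background. E488Q/T490A strengthens both wanted and unwanted editing. The domains should therefore come first, after a check in hamster cells: does the enzyme-bearing half, without guide, supply most of the dark signal above reporter alone? If so, compare normal and hyperactive domains at equal expression, keeping the best contrast that gives enough editing.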